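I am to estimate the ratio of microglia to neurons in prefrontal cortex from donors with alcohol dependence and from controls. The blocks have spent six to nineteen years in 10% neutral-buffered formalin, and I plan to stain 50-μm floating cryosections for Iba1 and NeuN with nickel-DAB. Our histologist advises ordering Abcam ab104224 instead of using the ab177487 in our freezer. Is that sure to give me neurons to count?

Yes, for this preparation it is an established choice. Mouse ab104224 shows abundant neurons after twenty years in formalin. Rabbit ab177487, though strong at one year, shows almost none from five, so my denominator would collapse and inflate every ratio.

I'll heat sections in tubes of 10 mM sodium citrate with 0.05% Tween 20, pH 6.0, in boiling water for 20 minutes, then ice them. The primary goes on at 1:5,000 for 18 hours at room temperature, followed by biotinylated anti-mouse IgG, avidin-biotin complex and 10 minutes of glucose oxidase-nickel-DAB.

Labs don't all get the same results, so I should first try both antibodies on adjacent sections of our oldest blocks, alongside briefly fixed cortex and no-primary controls. If both fail only in the old blocks, I'll vary the antibody, dilution or retrieval.

Visible neurons won't make the ratio unbiased, though. NeuN still fades somewhat, Iba1 falls by five years, and I can't assume those changes cancel. I'll order ab104224 and pair each donor with a control fixed equally long.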